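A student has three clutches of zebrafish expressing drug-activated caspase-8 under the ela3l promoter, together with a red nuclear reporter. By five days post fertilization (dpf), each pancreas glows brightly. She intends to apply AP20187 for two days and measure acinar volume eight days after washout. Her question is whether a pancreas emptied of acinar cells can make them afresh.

Consider what contributes to her measurement. The drug kills only cells that express the transgene during exposure. Let E be the volume that escapes, g its growth rate, D uncleared debris and P tissue newly made by progenitors. At time t after washout, approximately:

V(t) = D(t) + E × exp(gt) + P(t).

Volume reports P only when both other terms are negligible. Debris clears, but the escaped tissue grows. At 5–7 dpf, rapid proliferation probably supplies immature cells that express the transgene too late, so expect roughly a twentieth of the tissue to remain. More drug cannot reach such cells. She must shrink E by waiting for proliferation to fall, applying 5 µM AP20187 from 7 to 9 dpf.

Different mixtures of these terms can give similar day 8 volumes. She should therefore sample on days 0, 2, 4, 6 and 8, each after 48 hours of EdU, and divide by age-matched control volume. At days 2–4, reporter-positive nuclei, including EdU-labeled ones, should be nearly absent. The delayed recovery apparently comes from ptf1a-positive, ela3l-negative cells, although confirming this and the escape mechanism requires permanent lineage tracing.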